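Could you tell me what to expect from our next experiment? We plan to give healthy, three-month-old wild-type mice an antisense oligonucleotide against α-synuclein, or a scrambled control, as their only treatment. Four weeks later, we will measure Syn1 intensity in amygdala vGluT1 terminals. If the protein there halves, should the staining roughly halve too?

You are judging loss through one epitope, which can mislead if that epitope gets buried in one group. In fibril-seeded mice, aggregation probably hides some of Syn1's site, residues 91–99, so apparent depletion needs confirming with a C-terminal antibody.

That problem requires aggregates. Your mice are young, healthy and unseeded, and the treatment only reduces synthesis. The remaining protein should be as accessible as it is in controls.

So yes, expect about half the background-subtracted signal, provided that imaging stays in the linear range. Go ahead with Syn1 alone. Outline terminals on vGluT1, use identical settings for both groups, and compare the averages for each animal.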